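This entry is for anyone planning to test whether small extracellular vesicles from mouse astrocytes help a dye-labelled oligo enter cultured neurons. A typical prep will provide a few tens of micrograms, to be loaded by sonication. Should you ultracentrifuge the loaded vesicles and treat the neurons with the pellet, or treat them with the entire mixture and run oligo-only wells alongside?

A spin after loading can remove the signal along with the free oligo. For 15 µg of HepG2 vesicles, one ultracentrifugation leaves almost no oligo signal on capture beads. Astrocyte vesicles may or may not share that problem, so use the entire mixture by default.

1. Isolate the vesicles as usual. Ultracentrifugation is fine before loading.
2. Load them and add everything to the neurons, so that no cargo is lost in cleanup.
3. Give control wells free oligo at the same final concentration, because unbound oligo can also label cells.
4. Wash, fix and measure both groups identically. The difference shows what the vesicle preparation adds.
5. If you need purified material, first compare equal spun and unspun portions on capture beads, with an oligo-only control. Measure oligo and CD63, diluting both portions equally until CD63 tracks vesicle amount, since saturated beads hide losses.
6. If both signals drop, try a larger prep and recheck. If only oligo drops, scaling up may not help. Adopt the spin only when both hold, and then confirm delivery on cells.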